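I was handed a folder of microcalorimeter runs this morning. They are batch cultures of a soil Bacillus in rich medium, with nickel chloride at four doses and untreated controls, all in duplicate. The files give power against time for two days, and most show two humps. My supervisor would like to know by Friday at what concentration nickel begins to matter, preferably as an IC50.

Two humps suggest two metabolic phases, and nickel need not affect them equally. An early exponential fit would ignore the second. It would also blend maximal rate with nutrient affinity, whose shifts can cancel.

So I'll redraw power P against accumulated heat H and cut at the dip, without resetting H. Leaving out the transition and tail, I'll fit each piece to P = r0·H·(H0 − H)/(H0 − H + Hf). That gives me the saturated rate r0, the exhaustion heat H0 and the half-saturation constant Hf. I want residual scatter below about 1.5% of peak power, and estimates that survive moving the fitting window. If a peak sits near half of H0, I can't separate r0 from Hf.

For each hump I'll then plot y = x·r0,dose/r0,control against x = Hf,control/(Hf,control + Hf,dose). Starting from (0.5, 0.5), a vertical drop means a lower maximal rate, a drift toward the origin means weaker apparent affinity, and a sideways move means compensation.

Friday's report needs both coordinates for both phases, with any IC50 labeled by phase and quantity.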